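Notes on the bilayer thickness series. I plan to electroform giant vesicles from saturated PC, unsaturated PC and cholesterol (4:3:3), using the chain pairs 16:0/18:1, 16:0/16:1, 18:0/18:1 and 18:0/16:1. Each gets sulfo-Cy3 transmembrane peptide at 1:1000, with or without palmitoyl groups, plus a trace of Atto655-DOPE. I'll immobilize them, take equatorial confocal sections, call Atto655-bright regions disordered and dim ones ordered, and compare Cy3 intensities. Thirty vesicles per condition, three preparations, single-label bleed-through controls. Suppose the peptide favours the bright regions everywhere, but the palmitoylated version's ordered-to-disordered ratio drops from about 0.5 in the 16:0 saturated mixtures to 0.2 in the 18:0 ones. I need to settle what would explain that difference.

Your phase assignment relies on behaviour established in DPPC/DOPC/cholesterol-type vesicles: two liquid phases coexist, and an unsaturated probe avoids the ordered one. Your mixtures should share those properties. The 18:0 lipid melts higher, so gel formation is conceivable, but 30% cholesterol should keep its domains liquid-ordered, provided you electroform above its transition, at roughly 60–65 °C. Atto655-DOPE should favour the disordered phase throughout.

Your ratio also assumes that Cy3 brightness tracks concentration. Cy3 responds to its surroundings and can transfer energy to Atto655, but the sulfonated dye sits mostly in water and the acceptor is sparse. Such biases would have to change 2.5-fold between mixtures to explain your result, which is unlikely.

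The best explanation is hydrophobic mismatch. The 18:0 lipid makes the ordered phase thicker by roughly 0.3–0.5 nm, so accommodating the same helix costs more. Palmitoyl groups favour ordered packing but offset less of that larger penalty. The drop corresponds to about 0.9 kT, a plausible size, and its following the saturated chain supports this reading. Tighter packing or poorer palmitoyl matching with 18:0 chains may contribute. A parallel drop for your unpalmitoylated peptide, if measurable, would implicate the helix, and a longer helix recovering ordered-phase entry would confirm mismatch.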